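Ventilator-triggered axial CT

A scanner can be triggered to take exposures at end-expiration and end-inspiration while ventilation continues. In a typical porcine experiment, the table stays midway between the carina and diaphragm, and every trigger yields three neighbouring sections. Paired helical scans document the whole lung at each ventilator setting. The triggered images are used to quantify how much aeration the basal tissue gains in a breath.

Triggering fixes the phase of the breath, but the two exposures still contain different tissue. Inspiration moves the lung several millimetres caudally. Basal collapse might suggest that the incoming tissue is better aerated, yet only the nearest few millimetres matter. At this level in pigs, density generally climbs towards the hila by some 3 HU/mm. The incoming tissue is therefore denser, and simple subtraction gives a conservative fall.

To estimate the hidden portion, remove large vessels and bronchi from all sections by the same rule. Fit a line to inspiratory density against cranial position, and call its slope g. Use the triggered images for this, since breath holds permit extra recruitment. Deformably register the helical pair, inspect the match, and measure the section's mean caudal displacement, d, at each PEEP. Then subtract g × d from the inspiratory-minus-expiratory difference. For example, −100 HU becomes −115 HU when g is 3 HU/mm and d is 5 mm.

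The gradient has not appeared in every laboratory or injury model, and the correction lacks direct validation. Check it by comparing tracked-tissue and fixed-plane changes in the helical scans.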